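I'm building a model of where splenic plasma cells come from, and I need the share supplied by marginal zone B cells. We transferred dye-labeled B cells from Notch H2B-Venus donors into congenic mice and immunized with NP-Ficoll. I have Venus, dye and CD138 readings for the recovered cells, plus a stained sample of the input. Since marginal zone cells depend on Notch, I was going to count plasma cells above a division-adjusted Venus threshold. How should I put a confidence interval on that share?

An interval would miss the larger problem, which is that your threshold probably undercounts marginal zone descendants. Expect around half of that subset to be dimmer than typical follicular cells before transfer. Those dim cells still express plenty of Hes1 and look the more poised to become plasma cells. Adjusting for division won't rescue the estimate either. In culture, the reporter-low fraction climbs with CD138 within a generation, and most plasma cells in vivo are dim.

Start with your input sample. Gate marginal zone cells, split Venus at the valley, and report the dim percentage and the bright peak's median. Next, take one resolved dye peak from the recovered cells and compare dim fractions across CD138 levels. The pattern rests on correlations in one reporter line, so check its size in your transfers.

For the model, repeat the transfer with sorted marginal zone and follicular cells bearing different congenic markers, mixed at their natural ratio. Include both Venus fractions. Divide marginal zone-derived plasma cells by all donor plasma cells in each recipient, then calculate your interval across mice.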